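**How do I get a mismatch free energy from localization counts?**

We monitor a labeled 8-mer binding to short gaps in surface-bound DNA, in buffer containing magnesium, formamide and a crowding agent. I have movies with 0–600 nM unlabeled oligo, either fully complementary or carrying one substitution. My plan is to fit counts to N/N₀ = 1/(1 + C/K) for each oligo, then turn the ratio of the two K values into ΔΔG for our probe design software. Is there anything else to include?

Check the dwell times before treating K as an affinity. Your interpretation assigns all lost localizations to gap occupancy. A complementary oligo in this range can also shorten existing binding events, even with no engineered toehold. That can make its apparent affinity too strong, and unequal shortening by your two oligos will not cancel in ΔΔG.

For each oligo and concentration, fit the dwell distribution and calculate the mean τ, weighting by population if you need two exponentials. Test 1/τ = 1/τ₀ + kC with k free. Then count event frequency f independently. You should find approximately N/N₀ = (f/f₀)(τ/τ₀).

Base any blocking estimate on arrivals per unit dark time, after checking with shorter exposures that abbreviated events are not disappearing. Rule out site loss with a final movie lacking competitor. If τ falls, your kinetic model needs that extra exit route, and I would confirm the affinities independently before exporting ΔΔG.

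Reports of shortening are mixed, with the clearest support in short gaps and crowded, magnesium-rich buffer. If your own τ stays level, proceed with ordinary competitive blocking.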